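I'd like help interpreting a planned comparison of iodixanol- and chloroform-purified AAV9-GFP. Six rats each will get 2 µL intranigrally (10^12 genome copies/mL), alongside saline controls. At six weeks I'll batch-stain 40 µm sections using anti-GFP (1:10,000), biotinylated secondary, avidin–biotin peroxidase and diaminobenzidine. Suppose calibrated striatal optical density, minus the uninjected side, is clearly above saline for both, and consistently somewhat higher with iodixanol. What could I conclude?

If this comparison gave the wrong answer despite clean saline controls, the error would have to lie in something that acts only when vector or GFP is present. One candidate is the amplified stain. Avidin–biotin peroxidase and diaminobenzidine do not respond in proportion to antigen, and optical density calibration corrects the imaging rather than the chemistry. However, both groups contain the same GFP and are stained together, so they share one rising response curve. That curve can stretch or compress a difference, but should not create or reverse a consistent one. Severe saturation would tend to erase the difference that was observed.

The other candidate is the stated dose. Each rat nominally receives 2 × 10^9 genome copies, but residual unpackaged DNA or assay error could overstate one titre, and every rat in that group would inherit the error. A discrepancy of a few tens of percent could matter for a modest difference. Nothing given suggests such a bias, and titrating both stocks together after nuclease treatment makes it less likely, although ordinary batch variation still limits how far two stocks can represent two methods.

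The reasonable conclusion is that both preparations transduce nigrostriatal neurons, and that the iodixanol preparation gives somewhat more striatal GFP at six weeks for the same nominal dose. The optical density ratio is not a fold change in protein, nor does it distinguish more transduced neurons from more GFP per neuron. Claiming that iodixanol purification is generally superior would require independent preparations.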